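Can preserving a tissue hide one of its main components? In muscle embedded in Technovit 9100 resin, collagen can stop giving X-ray peaks, while the fragile filament lattice still registers, although shrunken. The loss is unexplained, but it shows that relative signal strengths after processing need not reflect the starting material.

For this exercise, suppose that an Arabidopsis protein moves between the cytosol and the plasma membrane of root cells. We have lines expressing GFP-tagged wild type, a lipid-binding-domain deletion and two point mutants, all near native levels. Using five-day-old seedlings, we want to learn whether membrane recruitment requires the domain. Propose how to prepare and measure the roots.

To solve this, recognise that recruitment is itself a comparison of two signals, one from mobile molecules and one from tethered ones. Treatments that immobilise and open up a specimen may retain them to different degrees. Cytosol could fade as the collagen signal does, leaving the membrane conspicuous, although the resemblance is one of pattern only.

In fixed, permeabilized animal cells, this can make a severely defective protein look normal, probably through extraction, even when other mutants appear dispersed. Conversely, true localization can be lost. We might dismiss an essential domain or credit an irrelevant one. Evidence from different labs is mixed, and in roots these remain risks to test.

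Mount intact, living seedlings in medium, with an independent plasma membrane marker. Take confocal images that record faint cytosol without saturating the membrane. Build masks from the marker using one rule, subtract background, and calculate membrane fluorescence as a percentage of the cell total. Measure 20–30 cells per line across several seedlings, with free GFP to estimate cytosolic overlap. Compare fixed roots from each line to check for distortion, and decide whether the domain is required from the live percentages.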